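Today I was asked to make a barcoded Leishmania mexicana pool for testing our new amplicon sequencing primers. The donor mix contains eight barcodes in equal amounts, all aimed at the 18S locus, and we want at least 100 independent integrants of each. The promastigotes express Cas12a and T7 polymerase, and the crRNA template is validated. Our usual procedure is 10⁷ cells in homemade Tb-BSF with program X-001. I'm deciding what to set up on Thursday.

I'll use our usual Tb-BSF transfection, with the crRNA template included. The buffer becomes limiting when a library needs millions of founders. In that case, the roughly twentyfold gain from the Lonza Basic Parasite Nucleofector kit, loaded with 10⁸ cells per cuvette, saves hundreds of reactions. But I have eight barcodes, so I need just 800 integrants. With Cas12a cutting, even one transfectant per 2,000 cells should give me about 5,000 from a single ordinary cuvette. That is ample margin, so I'll pulse one and select as normal.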